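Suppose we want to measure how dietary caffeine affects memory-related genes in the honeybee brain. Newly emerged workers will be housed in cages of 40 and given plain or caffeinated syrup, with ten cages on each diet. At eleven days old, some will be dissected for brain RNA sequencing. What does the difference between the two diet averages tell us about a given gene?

Each average comes from a mixture. Even without light, caged workers of one age separate into nurse-like and forager-like states by day 8. Genes differing between these states in the brain outnumber those differing between microbiota treatments roughly tenfold, though that ratio isn't established for caffeine.

Ignoring intermediates, let a gene's expression be N in nurse-like bees and F in forager-like bees. A sample with forager-like share p averages N + p(F − N). If caffeine adds C in either state, then:

Diet difference = C + (p_caffeine − p_control)(F − N).

The last term could conceal or imitate C. Equal ages don't cancel it, because p varies among cages.

To estimate p, sample randomly across many cages and freeze brains and carcasses at −80°C. Give each gutted thorax and abdomen ten minutes in hexane, concentrate to about 100 µL, and measure hydrocarbons by GC–MS. Apply Ward clustering to Euclidean distances between relative peak areas, including source-hive nurses and returning pollen foragers.

Equalizing p would also discard any effect caffeine has through changing state. So if both states appear, make your first attempt a small one, classifying bees and then choosing brains to match p across diets.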